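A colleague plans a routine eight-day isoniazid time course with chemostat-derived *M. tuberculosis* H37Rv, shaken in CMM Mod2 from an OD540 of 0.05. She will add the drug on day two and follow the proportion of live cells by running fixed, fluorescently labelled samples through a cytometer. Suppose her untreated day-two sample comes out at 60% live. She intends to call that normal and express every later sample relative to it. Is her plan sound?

Most people would put the 60% down to the waxy envelope or the fixative and normalise to it. That sets the baseline too low. Young cultures of this kind read about 90–95% calcein-only when stained with calcein violet-AM and Sytox green before fixation, with few cells positive for Sytox alone. A day-two reading of 60% needs troubleshooting.

A single early reference also confuses ageing with drug action. Beyond about four days, untreated cultures lose calcein-only cells, mainly to the double-positive population, and this starts while colony counts are still increasing. I would revise her procedure as follows.

1. Set up unstained, single-stained and heat-killed controls, plus an untreated culture of matching age for every harvest.
2. Dissolve a fresh aliquot of calcein violet-AM (Invitrogen C34858) in 25 µl DMSO. To each 100 µl of culture, add 0.5 µl of this and 1 µl of 20 µM Sytox green. Leave for 1 hour at 37°C in the dark.
3. Pellet at 2,885 × g for 2 minutes, then resuspend in HBSS containing 4% formaldehyde for 30 minutes. Samples leave containment only under the locally validated inactivation rules.
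4. Acquire 10,000 events with a scatter gate. Use 405 nm excitation and a 450/50 filter for calcein, and 488 nm with 530/40 for Sytox.
5. Place the calcein threshold using unstained cells. Fit the live gate's Sytox boundary to stained, young, untreated cells and the dead gate to stained heat-killed cells.
6. Plate for colonies throughout, since antibiotic-exposed cells can retain calcein without growing on agar.

Faced with 60%, she should run young cells, heat-killed cells and an equal mixture under identical gates, looking for about 90%, almost none and about half live. She should work through gate placement, culture age, dye freshness and clumping until she gets those values, and then add the isoniazid to a day-two culture.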